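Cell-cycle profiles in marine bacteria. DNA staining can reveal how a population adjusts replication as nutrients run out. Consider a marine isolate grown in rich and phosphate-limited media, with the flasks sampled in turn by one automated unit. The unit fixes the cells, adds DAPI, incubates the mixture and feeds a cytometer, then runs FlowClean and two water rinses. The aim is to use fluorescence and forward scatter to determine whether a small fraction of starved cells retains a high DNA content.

The significant detail is that cells incubate in the very hardware that receives the cleaner. FlowClean contains detergent and a protease, and droplets probably remain after rinsing. Used neat or at 10%, it can reshape a DAPI profile in ways that might pass for physiology. Nor does strength buy cleanliness, since the neat product leaves nearly as many cells behind as water does.

The essential measure is therefore a hundredfold dilution, such as 2 mL of FlowClean in 198 mL of ultrapure water. Following each measurement, this 1% solution should travel through every port, chamber and tube that contacts sample, along with the syringe and the line to the cytometer. Two passes of ultrapure water complete the wash. Scheduled cytometer cleaning is still required.

This recipe is a starting point with a small evidence base, and the value of further dilution or rinsing is unknown. To validate it, take roughly ten alternating pairs of working-density culture and ultrapure water through the complete preparation, treating each species separately. Then compute:

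Carryover (%) = 100 × cell concentration of blank / cell concentration of preceding sample.

Because this number says nothing about damage, also overlay the DAPI versus forward-scatter patterns on those obtained manually and with water as the only wash. Select the most dilute cleaner that approaches minimum carryover while leaving differences no larger than those between replicates. A different stain, cleaner or stickier material calls for fresh validation.

Switch on early, as counts can wander for three to four hours. Judge stability with cells fixed beforehand, because living cells change in buffer, and remember that long stirring may disperse fixed aggregates into more events with less scatter.

Interpretation must allow for carryover of roughly 1–4%, at least ten times a hoped-for 0.1%. If high-DNA cells in the starved sample amount to only a few percent of their concentration in the preceding rich sample, they cannot confidently be assigned to the starved flask.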